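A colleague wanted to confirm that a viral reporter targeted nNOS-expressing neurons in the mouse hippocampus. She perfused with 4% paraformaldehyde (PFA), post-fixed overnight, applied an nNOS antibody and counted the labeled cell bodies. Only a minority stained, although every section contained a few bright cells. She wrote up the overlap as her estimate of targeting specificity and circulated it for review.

Most people would first shorten the post-fix, but that alone may fail, because 4% PFA can hide nNOS, probably by masking epitopes. She should lower the concentration too, fixing new tissue briefly in 1% PFA with no 4% perfusion. This may roughly double the overlap. Evidence is limited, so she should stain 4% tissue alongside it and compare 100 × double-positive somata / all reporter-positive somata per mouse. Pyramidal cells will stain too, making them unsuitable negative controls. Her percentage remains a lower bound, since some neurons stain only in their processes.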